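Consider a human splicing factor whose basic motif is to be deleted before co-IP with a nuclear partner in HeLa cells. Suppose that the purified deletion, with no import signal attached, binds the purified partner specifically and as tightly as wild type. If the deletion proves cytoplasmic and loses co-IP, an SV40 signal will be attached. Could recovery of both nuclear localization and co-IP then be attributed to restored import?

Co-IP requires that proteins meet and that they hold together. Rescue is ambiguous when the added signal might help with both, and it can then mask a motif whose point mutation removes co-IP despite nuclear localization.

Here the purified deletion already binds normally. It follows that holding together needs neither a substitute motif nor importin. What remains for the signal to repair is the meeting, so point mutants are unnecessary. Run the rescue with matched inputs and a tag-only control, confirm nuclear entry by imaging, and read recovered co-IP as restored import.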